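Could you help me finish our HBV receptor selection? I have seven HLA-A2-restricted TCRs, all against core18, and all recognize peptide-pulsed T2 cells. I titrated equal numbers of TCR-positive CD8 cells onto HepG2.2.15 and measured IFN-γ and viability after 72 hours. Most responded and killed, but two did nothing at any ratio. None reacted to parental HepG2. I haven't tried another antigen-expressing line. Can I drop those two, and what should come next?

Yes, drop them. I would hesitate if every receptor against an epitope had missed the line, as can happen with envelope S172. You would then need targets with more antigen and a different background before blaming the receptors. But yours all recognize core18, and several respond to HepG2.2.15 while sparing its parent. Your own plates establish that the line presents this epitope well enough to judge them, so there is no reason to build extra screening targets.

Move on to ranking the five responders by their effector titrations. Since CD8 peptide curves often barely differ, also transduce purified CD4 cells to see which receptors work without the CD8 coreceptor. Base your choice on function, as multimer brightness can mislead.

Then confirm your favorites on infected, differentiated HepaRG expressing HLA-A2. Take out hydrocortisone when the T cells go in, and stop at roughly 48 hours because the targets tolerate that change poorly. Collect IFN-γ, ALT, HBeAg and viral DNA, expressing DNA per well so that dividing T cells don't skew it.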